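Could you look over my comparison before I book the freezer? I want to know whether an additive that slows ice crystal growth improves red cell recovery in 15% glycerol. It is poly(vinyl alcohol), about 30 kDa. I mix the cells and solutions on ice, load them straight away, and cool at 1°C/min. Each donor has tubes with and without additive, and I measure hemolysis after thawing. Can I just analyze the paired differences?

Post-thaw hemolysis can reflect how cells met an additive before freezing. A small glucoside such as β-PMP-Glc can protect after several minutes at room temperature yet harm after cold or immediate loading, possibly because it needs to enter cells or interact with their membranes. Your additive is a large polymer that acts on the ice outside, so it has no such step to wait for. Keep mixing on ice and loading promptly. Subtract each donor's control hemolysis from the treated value, and report the mean difference with its confidence interval.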